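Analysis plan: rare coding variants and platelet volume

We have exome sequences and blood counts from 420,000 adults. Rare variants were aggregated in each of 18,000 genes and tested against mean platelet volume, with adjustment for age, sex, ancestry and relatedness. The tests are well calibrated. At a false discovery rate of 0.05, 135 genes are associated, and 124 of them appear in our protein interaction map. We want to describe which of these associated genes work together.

We will group the associated genes with HotNet2, using the conventional significance cutoff to define its input.

That cutoff causes trouble when a small sequencing cohort yields only a handful of discoveries. HotNet2 essentially selects among genes given heat, so such a list leaves it little to find and may be too short to run. The remedy there is to accept an FDR below 0.5, with a floor of 20 genes. Here, 124 network genes already meet the strict standard, and they are the genes we wish to organize. No relaxation is needed.

1. Assign each of the 124 genes a heat of −log p, and assign zero to the rest of the network.
2. Run HotNet2 and present the subnetworks at all four values of the edge threshold δ, marking the groupings that persist.
3. Tabulate each member's association evidence beside its subnetwork.
4. List the significant genes that join no subnetwork, including the 11 missing from the map. Their associations stand regardless of their connections.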